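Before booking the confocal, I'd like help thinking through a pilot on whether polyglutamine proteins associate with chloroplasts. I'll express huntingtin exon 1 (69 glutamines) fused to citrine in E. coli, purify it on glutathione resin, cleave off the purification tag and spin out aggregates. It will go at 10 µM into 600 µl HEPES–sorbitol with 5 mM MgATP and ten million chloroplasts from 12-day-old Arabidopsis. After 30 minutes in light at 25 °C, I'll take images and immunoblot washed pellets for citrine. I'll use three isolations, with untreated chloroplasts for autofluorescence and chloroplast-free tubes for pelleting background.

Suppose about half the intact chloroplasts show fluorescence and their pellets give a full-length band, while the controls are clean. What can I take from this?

Pelleting assays work best with proteins that stay soluble, and Q69 exon 1 can start aggregating once its purification tag is removed. Your clean chloroplast-free tubes argue against simple co-sedimentation, and fluorescence on individual intact organelles adds independent support. Membranes could still nucleate aggregates locally, but that would be a form of association. Use the protein promptly after clearing and note whether the signal is a rim, puncta or diffuse.

Could citrine or the flanking sequence be responsible? Released citrine is an unlikely explanation for the whole result, since it wouldn't give a full-length band, and folded citrine has little membrane affinity. Huntingtin's first 17 residues are a more credible contributor because they form a membrane-binding amphipathic helix. That limits attribution to the glutamines without undoing the observation.

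The incubation also resembles an import assay, which normally relies on transit-peptide cleavage and protease protection to establish entry. Your protein has no conventional transit peptide, and you are supplying roughly 6 nmol, so even 0.1% retained on the surface would blot readily. Confocal imaging cannot resolve the two envelope membranes.

You could reasonably conclude that this Q69 fusion associates with isolated chloroplasts under these conditions, with at least some remaining full length. That is a successful pilot and worth the confocal booking. It doesn't yet establish import or polyglutamine dependence. For those, follow up with equimolar citrine alone and short-repeat and N17-deleted fusions, then thermolysin treatment with and without detergent, confirming on the blot that exposed fusion is digested.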